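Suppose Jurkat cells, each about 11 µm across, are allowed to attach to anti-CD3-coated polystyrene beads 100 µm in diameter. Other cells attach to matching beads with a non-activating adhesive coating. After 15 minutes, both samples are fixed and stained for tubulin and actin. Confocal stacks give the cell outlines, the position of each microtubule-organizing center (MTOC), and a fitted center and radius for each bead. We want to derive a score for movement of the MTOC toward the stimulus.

Polarization draws the MTOC toward the contact. For MTOC position m, bead center c and radius R, the remaining gap is d = |m − c| − R.

This gap represents distance to a synapse provided the bead is external. Jurkat cells can engulf 4.5 µm beads, producing small gaps without polarization. An 11 µm cell cannot enclose a 100 µm sphere, however, and meets it as a nearly flat surface.

The ordinary distance score therefore holds. Compare d between coatings, and also divide it by cell height above the bead to allow for spreading.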